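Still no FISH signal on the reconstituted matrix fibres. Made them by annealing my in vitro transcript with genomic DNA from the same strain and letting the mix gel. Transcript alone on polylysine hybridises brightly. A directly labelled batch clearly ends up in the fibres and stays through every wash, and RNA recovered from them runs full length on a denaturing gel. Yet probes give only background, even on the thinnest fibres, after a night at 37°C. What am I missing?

Your annealing step has probably hidden the target. Genomic DNA from the same strain contains the transcript's complement, and pairing or entanglement within the gel could block probes at 37°C.

1. Heat fibres with probes in 50% formamide and 2× SSC at 80°C for five minutes, then hybridise as usual. Include DNA-only fibres, since probes can now bind the gene itself.
2. Partly digest with RNase-free DNase I for 30 minutes at 37°C, rinse and hybridise. This exposes RNA in native P. aeruginosa fibres. Yours may differ, and excess dissolves them, so titrate from 0.02 to 0.1 mg/mL alongside DNA-only fibres.
3. Treat unheated, directly labelled fibres with RNase H. Label release or RNA cleavage indicates hybrids, while resistance could mean folding or buried hybrids, so repeat after mild DNase.
4. Make fibres with unrelated DNA. Restored signal implicates sequence-specific pairing.

If heat and digestion both destroy the fibres, add probes before annealing, or use the directly labelled transcript for localisation.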